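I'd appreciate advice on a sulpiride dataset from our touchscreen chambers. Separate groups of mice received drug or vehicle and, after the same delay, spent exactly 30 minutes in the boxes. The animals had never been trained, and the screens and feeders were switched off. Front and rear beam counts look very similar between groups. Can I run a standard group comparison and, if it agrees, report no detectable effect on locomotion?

Yes, go ahead. That conclusion becomes risky when it rests on well-trained, cued responses, which can persist under a dopamine antagonist while spontaneous movement declines. Your mice had no task, so their beam counts already measure spontaneous movement. Equal session lengths also mean that you can use the totals directly. Compare groups at each beam with Welch's t-test, if the distributions are suitable, and give confidence intervals to show how large a reduction remains possible. State the conclusion for the dose and delay you tested.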